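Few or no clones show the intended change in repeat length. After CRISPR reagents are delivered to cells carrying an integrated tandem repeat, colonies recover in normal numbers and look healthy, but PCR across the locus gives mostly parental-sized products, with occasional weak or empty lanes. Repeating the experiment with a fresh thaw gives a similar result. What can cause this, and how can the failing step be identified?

Most likely the reagents are cutting poorly, or the breaks are being repaired without changing the repeat. Healthy colonies fit either, and a fresh thaw fixes neither. However, check the weak and empty lanes first, because expanded alleles often amplify badly and those could be your hits.

1. Delivery or cutting may be poor. Sequence a short amplicon across the target from the bulk population at 48 to 72 hours, alongside a proven control guide. If both fail, optimize delivery, try fresh RNP or sort transfected cells. If only yours fails, verify the target in the integrated construct and change guides. Single nicks leave few indels, so test those guides with nuclease Cas9.
2. Repair may be leaving the repeat intact. Plenty of indels with unchanged tract length points here. Move the cut closer, ideally to about 15 bp from the tract, test both sides and both strands, and start with a longer, uninterrupted tract if possible. If you are nicking to get expansions, try wild-type Cas9 too. In mouse ES cells, nicks can expand the C9orf72 repeat, but FXN and TCF4 triplets may need a double-strand break. This varies between labs, so compare both in your cells.
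3. PCR may be hiding changed alleles. Amplify an unrelated locus from the weak samples. If that fails too, the DNA is at fault. If it works, use repeat-primed PCR and more distant primers to distinguish expansion from primer-site deletion, then confirm by Southern or amplification-free long reads. Longer extensions and, for GC-rich repeats, about 1 M betaine often recover the product.
4. Changes may be rare or masked. Even a working guide may expand only a few percent of clones, and at a 1% rate, a 96-clone screen finds nothing almost 40% of the time. Mixed colonies or extra integrated copies also supply a parental band, so check copy number by ddPCR and subclone anything with a faint second product. Use capillary sizing for shifts too small for agarose.

I'd retest the odd lanes now, then run one bulk experiment, measuring cutting at day three and repeat length by small-pool PCR at one to two weeks against untreated cells. Pick colonies only once the distribution shifts. If good cutting at several positions still changes nothing, insert a repeat of the desired length by targeting or cassette exchange.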